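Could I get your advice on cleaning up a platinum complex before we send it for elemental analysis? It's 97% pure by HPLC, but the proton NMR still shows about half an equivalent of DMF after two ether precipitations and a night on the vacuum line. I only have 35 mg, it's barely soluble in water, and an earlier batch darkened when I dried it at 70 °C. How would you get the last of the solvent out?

I'd slurry it in a volatile solvent that barely dissolves it. The DMF is probably trapped inside the solid, where more pumping won't reach it.

First check the NMR. Free DMF appears at 7.95, 2.89 and 2.73 ppm in DMSO-d6. Clearly shifted signals suggest coordination, which washing is unlikely to fix. If it's free, proceed as follows.

1. Crush the solid finely and keep it in one weighed centrifuge tube to avoid filter losses.
2. Stir with 1 mL of cold water for 15 minutes, spin, and repeat twice. Water extracts DMF well, and low solubility works in your favour. If the complex hydrolyses readily, use dry ethyl acetate overnight instead. Keep the supernatants.
3. Freeze-dry the wet solid, or pump off the ethyl acetate, then dry under vacuum over phosphorus pentoxide for 24 to 48 hours, in the dark at room temperature.
4. Recheck NMR and HPLC on about 2 mg.

If it stays at half an equivalent, you probably have a hemisolvate. Reprecipitate from acetone or dichloromethane if it dissolves, avoiding DMSO and acetonitrile, which can bind platinum. Otherwise, submit it as it is and report the calculated values with 0.5 DMF, supported by the NMR. Duplicate CHN usually needs only about 5 mg.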